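Fused to an enzyme that tags nearby proteins with biotin, the γ-tubulin of a slime mould marks its neighbours strongly and itself only faintly. Nothing is closer to the enzyme, but it accepts the tag poorly, possibly because few of its lysines are accessible. A signal that needs both the property of interest and something else will underrate whatever lacks that second ingredient.

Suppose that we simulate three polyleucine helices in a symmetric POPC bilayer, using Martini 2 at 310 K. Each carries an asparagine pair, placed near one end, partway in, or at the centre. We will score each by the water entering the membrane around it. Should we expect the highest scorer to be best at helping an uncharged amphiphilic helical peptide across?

This score also has a second ingredient, and designs without it will look feeble however well they work. Easing passage corresponds to being near the enzyme, and admitting water to accepting biotin.

The analogy cannot tell us which design is at risk. That takes a fact about bilayers: water entry can peak with residues at intermediate depth, while the crossing barrier generally keeps falling toward the midplane. The intermediate design may therefore win, and a better central one be discarded. Laboratories report mixed results, so this prediction needs testing.

Central polar residues can ease crossing by depleting lipid tails without drawing in water. Run each design and plain polyleucine for at least a microsecond. Alongside water, count tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane. Rank by tails lost relative to the reference, comparing the differences with replica errors, and then calculate crossing barriers for the leaders and the wettest design.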